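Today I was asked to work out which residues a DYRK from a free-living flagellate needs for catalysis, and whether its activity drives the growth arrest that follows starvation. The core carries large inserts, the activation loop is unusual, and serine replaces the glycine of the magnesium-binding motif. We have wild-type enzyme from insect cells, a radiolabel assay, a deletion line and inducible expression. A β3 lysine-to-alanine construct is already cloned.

What matters most is that I measure which mutant is inactive. In an ordinary kinase I would expect the lysine substitution to give nearly background signal. Here it could leave half the activity or more, so pencilling in 1% could put me out by well over tenfold. The evidence for such tolerance is narrow, and doesn't tell me how likely it is in our enzyme.

I'll therefore build a panel now. Alongside the lysine mutant, I want the activation-loop tyrosine changed to phenylalanine, substitutions at the unusual loop residues, and a catalytic-aspartate mutant. I'll also change the odd serine to both glycine and alanine, since restoring the consensus may itself cost most of the activity.

Next I'll try wild type on several generic substrates and run a time course on the best to find the linear range. All variants then go into one assay at equal enzyme amounts, with a mock purification. I'll begin with a single unsaturated exposure, plot everything on one linear axis, and replicate enough to distinguish half activity from full.

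For each variant, percentage activity is 100 × (mutant − mock) / (wild type − mock). My control will be one that purifies well and sits near zero. If the lysine mutant stays active while others fall low, a contaminant common to all preparations becomes unlikely.

For the cell work, I'll tabulate activity, expression and arrest for every mutant. A half-active protein might block the response nearly as well as deletion, and inactive ones might do nothing, so dominance cannot choose my control. Abundance, partner binding and substrate differences could all contribute. I'll measure transgene and total transcript, in case endogenous expression drops, and protein if possible. Arrested cultures need a viability test, because toxicity can imitate kinase-driven arrest. Finally, once we have a native substrate, I'll recheck any residual activity on that.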